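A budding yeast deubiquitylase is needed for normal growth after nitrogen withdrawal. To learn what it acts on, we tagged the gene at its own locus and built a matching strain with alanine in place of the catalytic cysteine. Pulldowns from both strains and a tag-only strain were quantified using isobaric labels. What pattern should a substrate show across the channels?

Substrate signal above background scales with available enzyme multiplied by how well that enzyme retains substrate. Mutation may improve retention, but bound free ubiquitin may leave almost no enzyme available. The product can rise or fall, so a substrate could appear in the wild-type channels alone.

It follows that candidates = (wild type enriched over tag) OR (mutant enriched over tag), with no requirement that mutant exceed wild type. Blockage is a tentative explanation that may not apply in yeast, so probe the mutant eluate for unconjugated ubiquitin and verify candidates enzymatically.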